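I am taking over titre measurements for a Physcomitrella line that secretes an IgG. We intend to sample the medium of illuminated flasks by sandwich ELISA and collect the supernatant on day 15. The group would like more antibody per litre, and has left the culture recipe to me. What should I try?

Most people would add sugar, hope for thicker cultures, and check the titre after a week. I need to be wary of both the additive and the timing. For protein extracted from the tissue of one actin5 moss line, 1% glucose brings a steep loss and no discernible growth advantage. With 1% sucrose, the loss can stay hidden at one week and be complete by two or three. Antibody collected from the medium might behave differently, so I need my own comparison.

I will seed six flasks from the same suspension, three in plain Knop ME and three with sugar, all on one evenly lit shelf. The deciding number is day 15 titre multiplied by medium volume. A tie counts against sugar, and a win must repeat after another passage in it.

Separately, I will test 10 µM NAA against untreated flasks. This auxin raises tissue product in actin5 lines, which makes it a reasonable gamble for our IgG. Meanwhile, our routine cultures will run in the light without sugar.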